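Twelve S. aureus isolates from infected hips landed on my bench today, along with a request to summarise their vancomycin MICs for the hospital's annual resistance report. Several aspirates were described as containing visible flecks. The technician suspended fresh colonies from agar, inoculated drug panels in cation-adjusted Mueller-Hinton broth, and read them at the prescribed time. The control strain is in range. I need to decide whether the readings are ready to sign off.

Ordering repeats on account of those flecks would mistake a routine susceptibility test for a model of the joint. I would need to think about clump size if I were growing these isolates in synovial fluid before adding drug. With shaking, they would form aggregates of 5–30 µm after some 6 hours and visible ones after some 9, and killing might depend on which I dosed. Not every lab sees that pattern, so I'd have to check it under the microscope myself.

These panels, though, were set up in standard broth from freshly suspended colonies. The cells met vancomycin straight away, and any aggregates from the patient were left behind on subculture. The report asks for exactly this standardised measurement, which is the one the breakpoints were written for.

I'll proceed normally. I'll review the growth and purity controls, confirm that each MIC is the lowest concentration with no visible growth, and apply the current breakpoints. Then I'll tabulate the twelve values as broth MICs and sign them off.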